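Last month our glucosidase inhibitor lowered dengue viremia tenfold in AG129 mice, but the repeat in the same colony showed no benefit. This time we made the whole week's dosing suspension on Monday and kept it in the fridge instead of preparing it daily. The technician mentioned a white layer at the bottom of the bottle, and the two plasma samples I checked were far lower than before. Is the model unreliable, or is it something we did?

It is most likely the weekly suspension. A white layer plus low plasma levels suggests that the drug settled and the mice received mostly vehicle, so this repeat says little about the model or the compound.

There are three possibilities, in order of likelihood:

- The solid settled or caked and was not resuspended. Vortex and sonicate it, then stir continuously while drawing doses.
- Cold storage caused precipitation or crystal growth, which can reduce absorption even after mixing. Daily preparation avoids this.
- The compound degraded, which is more plausible for an ester prodrug such as celgosivir. This also calls for fresh preparation.

If you still have the bottle, sample the top before shaking, then the top, middle and bottom after thorough mixing. Assay these by HPLC or LC-MS alongside a fresh batch. A weak top sample that recovers with mixing means settling, while low content throughout suggests degradation, provided no cake remains. Larger crystals under the microscope point to crystal growth. Also check that your two plasma samples were taken at the same time after dosing as the originals, since many glucosidase inhibitors clear quickly.

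Before infecting more animals, give three or four uninfected mice freshly prepared drug and confirm that peak and trough levels match last month's. Then repeat with the original daily method, aiming for 85 to 115% of nominal concentration and freezing an aliquot each day. To save time, weigh out the week's powder portions on Monday and add vehicle on the day of use.

Compare the vehicle groups from both studies too, because similar viremia would be good evidence that the model is stable. If exposure is restored and efficacy is still missing, check the virus lot, inoculum back-titration, mouse age and timing of the first dose, as these inhibitors can lose much of their benefit when treatment starts late.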